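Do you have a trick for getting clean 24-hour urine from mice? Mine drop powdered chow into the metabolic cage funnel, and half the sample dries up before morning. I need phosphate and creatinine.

Put 0.5 to 1 mL of mineral oil in the collection tube to stop evaporation, and replace the powder with a stiff paste or gel diet of the same phosphate content. Chow is rich in phosphate, so discard visibly contaminated samples.

- Acclimate the mice for two to three days, watching their weight.
- Siliconize the funnel so drops run down. Afterward, rinse it with a measured volume of water and add the recovered amounts to your totals.
- Spin the urine, take enzymatic creatinine from an untreated aliquot, and acidify the phosphate aliquot to dissolve precipitates, ideally before spinning it.

If you don't need absolute daily excretion, collect spot urine on Parafilm at the same hour on three days. Phosphate-to-creatinine ratios work well, and paired plasma gives you fractional excretion.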